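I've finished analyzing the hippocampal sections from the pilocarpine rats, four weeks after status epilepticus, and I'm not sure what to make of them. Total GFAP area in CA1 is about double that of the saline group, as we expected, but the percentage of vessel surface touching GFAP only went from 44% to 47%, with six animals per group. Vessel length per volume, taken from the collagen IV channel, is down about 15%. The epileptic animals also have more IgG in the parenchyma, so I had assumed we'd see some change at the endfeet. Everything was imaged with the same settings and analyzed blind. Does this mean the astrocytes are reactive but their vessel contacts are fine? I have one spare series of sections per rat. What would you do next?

The astrocytes look reactive, but you can't yet say their contacts are fine. I'd check the vessel mask first. In perfusion-fixed rat brain, heavily GFAP-wrapped segments often stain weakly or not at all for collagen IV, even after pepsin. If your epileptic rats have more such segments, losing them could both hide a rise in coverage and lower vessel length. Look in both groups' raw stacks for GFAP tubes where collagen IV disappears, without taking gaps to mean lost basement membrane.

GFAP also labels the cytoskeleton and misses much of the endfoot, so endfeet can lose functional proteins without changing your measure. Doubling GFAP area should increase chance contact, which could conceal a loss. Report 44% versus 47% as coverage of collagen-positive segments, with the confidence interval of the difference, since six per group may leave room for a meaningful change.

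I'd use the spare series for an endothelial label such as RECA-1, aquaporin-4 (AQP4), collagen IV and GFAP, adding anti-rat IgG if you have a fifth channel. Loss of perivascular AQP4 is described in epileptic hippocampus and can occur with endfeet still attached. Pilot on nonessential tissue, particularly if your collagen IV needs pepsin, and confirm that RECA-1 continues through GFAP-dense stretches. Use secondaries cross-adsorbed against rat, because leaked IgG could otherwise create a false group difference. Then stain everything in one batch.

Recalculate coverage and length from RECA-1, with and without collagen-negative segments, to size any bias in each group. Make the main endfoot outcome AQP4 polarization, comparing intensity within about 1 µm of the capillary wall with the surrounding neuropil. Report both intensities, because the ratio also falls when neuropil signal rises. Keep one value per rat, and compare leaky with nonleaky areas within animals if you can image IgG.

Before staining, get more from your existing stacks. Rotate or shift the GFAP mask relative to the vessels, within the same layer, to estimate chance contact, and analyze capillaries separately from larger vessels. Check CA1 thickness too, because vessel density depends on tissue volume. Shrinkage would tend to raise it, so a decrease in a shrunken CA1 would suggest real vessel loss if RECA-1 confirms it. Collagen IV also labels empty sleeves left by regressed vessels.

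If polarization falls, you have evidence of altered endfeet whatever the GFAP contact. If it is preserved, I'd look next at endothelial causes, using claudin-5 on any sections you can hold back, since IgG can leak past normal endfeet and may reflect recent seizures. Showing that the endfeet are physically intact would take electron microscopy in a new cohort.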